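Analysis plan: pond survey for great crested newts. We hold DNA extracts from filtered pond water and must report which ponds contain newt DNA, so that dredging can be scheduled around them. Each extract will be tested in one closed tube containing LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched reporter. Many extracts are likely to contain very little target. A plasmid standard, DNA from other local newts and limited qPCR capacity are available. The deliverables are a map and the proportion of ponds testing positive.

The map depends on fixing the incubation temperature first. At a customary LAMP setting near 60 °C, this mixture may amplify newt DNA yet stay dark, making occupied ponds look empty. Because one activated nuclease cleaves many reporters, preserving its activity matters more than making abundant product.

1. Take 55 °C, where SfaTnpB alone remains active, as an upper bound. Run the complete mix at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 plasmid copies and no-template controls at every setting. The lowest two are exploratory.

2. Score reporter fluorescence minus the matched control. Retain bright conditions even without a gel ladder, because gels and intercalating dyes favour temperatures too hot for detection.

3. Supply the nuclease with a constant amount of heat-inactivated amplicon in four conditions: alone, with primers, with polymerase and with both.

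4. If these additions suppress cleavage, titrate them down. Start with primers at a third of their original concentration and polymerase and other LAMP reagents reduced by about 30%. Hold nuclease at 250 nM, guide at 750 nM and reporter at 250 nM.

5. Retest the cooler temperatures with this mix on replicate dilutions reaching a few copies per microlitre. Select the setting that consistently detects the lowest input within 40 minutes while controls remain negative. Break ties by signal strength, and extend the range if an edge wins. Expect about 48 °C, although the supporting evidence is narrow and our primers may differ.

6. Compare calls with qPCR on a subset of pond extracts and on the other newt species, since cooler incubation may allow mispriming.

7. Lock the conditions and positivity threshold, then test every pond. Map the calls and divide positive ponds by ponds with valid tests. Report negatives as "not detected", alongside the detection limit.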